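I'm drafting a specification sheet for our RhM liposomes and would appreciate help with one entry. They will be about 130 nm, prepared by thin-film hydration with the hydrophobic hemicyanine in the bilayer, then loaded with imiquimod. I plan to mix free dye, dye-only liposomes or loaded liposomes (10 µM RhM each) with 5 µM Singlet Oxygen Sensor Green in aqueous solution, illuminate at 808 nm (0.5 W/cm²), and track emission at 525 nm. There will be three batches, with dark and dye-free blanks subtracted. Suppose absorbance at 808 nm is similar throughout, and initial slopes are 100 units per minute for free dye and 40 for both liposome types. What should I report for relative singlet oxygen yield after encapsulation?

Our probe sits in water while the encapsulated dye makes singlet oxygen in lipid, so let's ask how much is lost between them. Escape from a 4 nm bilayer takes roughly nanoseconds to tens of nanoseconds, whereas decay in lipid takes microseconds. To explain a 60% loss, quenching would have to outrun escape, and ordinary lipids are far too slow. Once outside, singlet oxygen lives about 3.5 µs and travels roughly 200 nm, meeting the same probe concentration as it would around free dye.

Could anything run out? We have about 250 µM oxygen, and 5 µM probe captures only a small fraction of the singlet oxygen, so initial slopes should track production before either is depleted. With similar absorbance and the blanks subtracted, we can divide the slopes directly: 40/100.

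We should report a relative singlet oxygen yield of about 0.40 for both liposome types, with free RhM set to 1.00. That is a roughly 60% reduction on encapsulation, with no detectable further effect of imiquimod. The entry should give the batch spread and the conditions: Sensor Green initial rates, aqueous solution, 10 µM RhM, 808 nm and 0.5 W/cm².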